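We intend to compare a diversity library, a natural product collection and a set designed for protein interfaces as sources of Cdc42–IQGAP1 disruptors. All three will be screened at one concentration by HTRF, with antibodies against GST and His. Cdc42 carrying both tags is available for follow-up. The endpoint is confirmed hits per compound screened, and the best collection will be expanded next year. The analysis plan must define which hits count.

Most analysts would first subtract every hit that lowers dual-tagged Cdc42 and count the remainder. However, some disruptors of native Cdc42–IQGAP1 lower that signal while sparing the tags alone. Subtraction would undercount any collection containing them and could change the ranking. No hit will therefore be removed on that result alone.

1. We will repeat primary hits in dose response, then titrate them against dual-tagged Cdc42 and His-GST, each at 100 nM, with the same antibodies and buffer.

2. Rejection at this stage will depend on His-GST. Compounds lowering it at similar doses will be excluded. All that spare it will stay, including those flat in both controls, since some disruptors affect neither.

3. Hits lowering only dual-tagged Cdc42 will go to thermophoresis, because how well this pattern predicts binding among fresh library hits is unknown. We will compare GST-free Cdc42 with an unrelated protein bearing the same tag and label. Labelled protein at 100 nM will be mixed 1:1 with compound to give 244 nM to 500 µM compound, ending at the solubility limit.

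4. A dose response confined to Cdc42 will advance a hit, and similar responses from both proteins will deprioritise it. Binding can require around tenfold more compound than HTRF, so flat curves truncated by solubility will pass to the next step for a decision.

5. A hit will count as confirmed if it reduces native co-immunoprecipitation, normalised to bait. We will add 50 µM compound to lysate and retest at 0.2 to 50 µM.

6. Cellular activity will be reported separately, because the control pattern does not ensure it. We will measure active Cdc42 in serum-starved cells given 50 µM compound for 2 h and then 100 ng/mL EGF for 10 min.

For each collection, we will divide confirmed hits by compounds screened and attach a binomial confidence interval. We will choose the collection to expand from those rates, counting confirmed disruptors whether or not they lower dual-tagged Cdc42.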